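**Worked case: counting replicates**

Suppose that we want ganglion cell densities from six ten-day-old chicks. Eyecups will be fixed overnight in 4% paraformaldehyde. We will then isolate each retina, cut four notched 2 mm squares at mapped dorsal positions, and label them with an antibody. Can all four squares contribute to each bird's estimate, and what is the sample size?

Cutting just before a measurement can make tissue react, so that the result describes the handling. In fresh chick retina, corners tend to provoke spreading depression, a wave of depolarisation that spoils recordings. Physiologists therefore use rounded pieces from regions that have never folded.

Such a wave needs living cells with ion gradients to discharge. These retinas are fixed before the squares are cut, so the corners have nothing to excite.

Keep the squares and their notches, and use all four. Divide each count by the area sampled, then average the four densities within each bird. The sample size is six, because pieces from one animal are not independent.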